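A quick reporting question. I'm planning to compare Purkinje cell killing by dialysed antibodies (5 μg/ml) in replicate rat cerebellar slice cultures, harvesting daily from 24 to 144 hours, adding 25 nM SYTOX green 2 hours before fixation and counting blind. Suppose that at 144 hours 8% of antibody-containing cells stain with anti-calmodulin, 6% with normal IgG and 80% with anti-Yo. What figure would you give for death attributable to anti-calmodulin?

Some Purkinje cells die in slice culture regardless of treatment, so the relevant baseline is the 6% with normal IgG. Subtracting that from 8% leaves 2 percentage points. Correcting for the cells already dead gives 2/94, or about 2.1%, which is practically the same.

Could the count be hiding more death? SYTOX marks permeable cells that are still present, so any that died early and disintegrated would drop out. To conceal substantial killing, though, anti-calmodulin would have to remove many cells without a rise in staining at any daily harvest. That seems unlikely when anti-Yo leaves 80% visibly stained, and your time course and cell counts should reveal it. Dead cells can also admit IgG passively, inflating the stained fraction among antibody-containing cells, but this would matter mainly if very few live control cells contained IgG. A control value of only 6% leaves little room for that inflation.

I would report an excess of about 2 percentage points over normal IgG at 144 hours, against 74 for anti-Yo, with the raw percentages and a confidence interval from the replicate cultures. Unless that interval excludes zero, which I doubt, describe it as no detectable killing by anti-calmodulin above background.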